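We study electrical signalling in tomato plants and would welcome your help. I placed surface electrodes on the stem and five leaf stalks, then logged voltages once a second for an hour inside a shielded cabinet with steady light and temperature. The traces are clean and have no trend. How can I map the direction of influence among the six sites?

Most people would start with partial directed coherence and keep whatever beats phase-randomised surrogates. Yet a couple of nonlinear responses could produce a thicket of significant arrows, even between unconnected leaves. Compare that map with one from partial mutual information on mixed embedding (PMIME), which retains only past signals that add predictive information. A far denser, conflicting linear map is suspect everywhere. Favour PMIME then, unless coupling is limited to certain frequencies, where it also struggles. Experience elsewhere is mixed, so verify your choice on simulated plant-like traces with known wiring.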